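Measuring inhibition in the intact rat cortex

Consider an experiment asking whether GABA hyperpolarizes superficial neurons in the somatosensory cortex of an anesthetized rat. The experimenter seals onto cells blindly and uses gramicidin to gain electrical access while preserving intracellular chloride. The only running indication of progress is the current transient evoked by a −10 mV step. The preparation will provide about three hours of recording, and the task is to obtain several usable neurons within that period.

Yield depends heavily on how soon failed patches are abandoned. In living mouse cortex, warm, fresh, concentrated gramicidin opens usable patches within about 10 minutes, and those remaining above 100 MΩ reportedly never become adequate. Borrowing a 30–60 minute wait from slice work then loses 20–50 minutes on every failure.

Immediately before recording, warm the internal solution to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. Vortex for 40 seconds, sonicate for 20 seconds, and back-fill. From the moment of sealing, track series resistance in MΩ as 10 divided by the peak transient in nA. Record when it plateaus under 100 MΩ, and replace the pipette if it exceeds that value at 10 minutes.

This limit rests on limited experience in mice and is only a starting point for rats. Plot the resistance curves of all early attempts. Widespread failure calls first for a new solution. If good patches only just meet the deadline, follow a few slower ones, and lengthen the wait only if they prove usable.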